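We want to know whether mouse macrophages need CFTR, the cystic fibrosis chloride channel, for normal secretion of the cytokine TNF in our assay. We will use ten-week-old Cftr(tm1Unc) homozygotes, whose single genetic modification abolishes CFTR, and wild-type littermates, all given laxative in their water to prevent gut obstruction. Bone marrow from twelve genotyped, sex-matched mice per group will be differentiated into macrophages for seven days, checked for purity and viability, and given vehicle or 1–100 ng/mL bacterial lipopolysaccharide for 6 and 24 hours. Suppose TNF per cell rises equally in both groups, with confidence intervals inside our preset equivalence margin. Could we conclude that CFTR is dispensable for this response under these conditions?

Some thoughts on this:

Equal TNF in the medium could hide a real difference if both groups were driven to a ceiling. Here the lipopolysaccharide doses span a hundredfold range, with vehicle controls and both early and late sampling. A meaningful change in sensitivity or persistence should show somewhere across those conditions. Expressing secretion per cell, with purity and viability checked, also makes it unlikely that differing cell numbers would cancel a defect.

A noisy experiment can likewise fail to find a difference, but noise widens confidence intervals and makes equivalence harder to establish. With twelve mice per group as the independent units, intervals inside a preset margin would be positive evidence that any effect is smaller than the size judged to matter.

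The inference then rests on the mutant cells really lacking CFTR. Some cystic fibrosis alleles leave residual channel activity, which might sustain a normal response. The tm1Unc allele is a functional null, however, and the animals are genotyped homozygotes. Because the disruption is in the germline, every macrophage carries it, and there is no rescuing transgene that could restore expression. Another pathway might compensate for the loss, but normal secretion would then still be occurring without CFTR, which is what dispensable means.

The animals' history could also influence their marrow, through gut disease, laxative treatment or genetic background. Both groups receive the laxative, littermates share most of their background and environment, and seven days of differentiation yields new cells in a common medium. Any lingering influence would have to offset a true defect almost exactly, across doses and at both times, to produce false equivalence. That is implausible. Macrophages residing in a diseased lung might behave differently, but the proposed claim does not extend to them.

Yes, that result would support concluding, with good confidence, that CFTR is dispensable for lipopolysaccharide-induced TNF secretion by these bone marrow-derived macrophages, within the chosen margin and under the conditions tested. The experiment can run as designed.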